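A dark spot on an S9.6 antibody blot is easily misread as proof of abundant DNA:RNA hybrids. The antibody also recognises double-stranded RNA, which can survive in bacterial DNA preparations, so the spot reports both together.

Likewise, subtracting urine from fluid drunk overstates an athlete's rehydration when a rich milk drink sends water out in the stool. In each case, a sum of two things is reported as one of them.

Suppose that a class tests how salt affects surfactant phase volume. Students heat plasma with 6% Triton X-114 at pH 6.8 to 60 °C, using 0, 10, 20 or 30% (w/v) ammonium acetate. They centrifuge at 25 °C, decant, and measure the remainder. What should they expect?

This remainder is also a sum, and any second ingredient will enlarge it.

| Reading | Target | Also counted |
|---|---|---|
| Spot intensity | Hybrids | Double-stranded RNA |
| Drink minus urine | Retained water | Stool water |
| Volume after decanting | Surfactant phase | Aqueous liquid underneath |

Which tubes are affected is a particular fact of this system. At 0 and 10%, the surfactant lies at the bottom, and decanting works. At 20 and 30%, it lies between two aqueous layers, so readings will be too high and could be mistaken for swelling.

In those tubes, students should decant the top layer, slowly withdraw the bottom one with a microsyringe, and measure the viscous phase only once it is alone.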